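The sodium leak channel NALCN is often estimated by lowering external Ca²⁺ and Mg²⁺ and measuring the Gd³⁺-sensitive response at rest. In cultured mouse neocortical neurons in TTX, that response reverses near −60 mV, far from NALCN's 0 mV. It is inward at −80 mV and below and small at −70 mV, while steps to −60 and −50 mV evoke outward current that activates and inactivates. A small response at rest therefore does not show that NALCN is small.

One possible explanation is that an outward current, also blocked by Gd³⁺, masks NALCN near rest. Neither component's identity is established. Leak through weak seals also grows in low Ca²⁺ and is blocked by Gd³⁺, though it cannot explain the outward kinetics.

Measure across voltages:

1. Keep 1 µM TTX present, because voltage-gated sodium channels carry about nine-tenths of the net low-divalent response at −70 mV.
2. From −70 mV, apply 50 ms steps between −100 and −50 mV, averaging the last 5 ms.
3. Record in normal and low divalents (1.1 and 0.2 mM of each work), then repeat both in 10 µM Gd³⁺.
4. Calculate D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)].

Reversal well below 0 mV, or time-dependent outward current, indicates a mixed response. A workable estimate then starts from −100 mV, where contamination appears minimal, and scales by driving force. Assuming NALCN reverses at 0 mV, this gives 0.7 × D(−100) at −70 mV.

This estimate could err either way and is not an upper bound. Other inward currents would inflate it. It also assumes constant conductance, yet NALCN expressed in cell lines sometimes loses conductance with hyperpolarization. If neurons behave like HEK293 cells in divalent-free solution, which isn't established, the estimate could be nearly threefold too low. Check that D(V) divided by driving force plateaus at the most negative steps, and that inward current doesn't decay during them. Failing either leaves the estimate unresolved; passing doesn't prove constant conductance up to rest.

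The mixed response occurs at room temperature with both divalents lowered, and only some cells show net outward current at −70 mV. Other neuron types, slices and Cs⁺ internals are open cases, so check D(V) in any preparation. Whatever its shape, watch seal stability and confirm NALCN by knockout or knockdown.

If D(V) is linear and heads to zero near 0 mV, measure at rest. Otherwise, report the net current at rest beside the scaled estimate. Their gap estimates the opposing current only if NALCN is ohmic and carries all of D(−100).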